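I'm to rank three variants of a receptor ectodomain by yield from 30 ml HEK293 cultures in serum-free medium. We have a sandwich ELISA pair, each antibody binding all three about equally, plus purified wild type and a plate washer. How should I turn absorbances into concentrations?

I'd be asking one detector to count several forms of a thing. Recognition hangs on a small feature, and a relative that doesn't present it gets undercounted. Listeria tracing has this trouble: near-identical isolates can lack the gene that a lineage PCR detects, so true matches are discarded.

My equivalent of that gene is the detection epitope as displayed after capture. If one variant displays it badly, a wild-type curve would make me reject a good producer.

The affinities can't reassure me. Variants can be misread about fourfold despite them, possibly because capture reshapes distant domains, and still dilute linearly. So I'll purify a little of each from the same HEK293 process, measure A280, and fit four-parameter curves on one plate in our medium. Each culture gets read against its own variant before I rank anything.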